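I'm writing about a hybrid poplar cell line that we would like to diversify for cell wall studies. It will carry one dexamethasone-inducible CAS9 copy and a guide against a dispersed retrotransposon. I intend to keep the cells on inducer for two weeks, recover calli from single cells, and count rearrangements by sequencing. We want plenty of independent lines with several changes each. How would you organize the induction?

Test the duration first. In hybrid diploid budding yeast with one inducible CAS9 copy targeting Ty1 repeats, days of induction kill nearly all cells and leave mostly CAS9-free survivors, about as altered as after a few hours. Should poplar behave similarly, two weeks would waste most of your lines.

Divide one culture among no induction, a few hours and continuous induction. Count calli, and test about 20 continuous survivors for CAS9 by PCR. If survivors are scarce, try pulses first. If they are plentiful, confirm cutting, sequence a few per group, and choose two weeks only if it adds alterations.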